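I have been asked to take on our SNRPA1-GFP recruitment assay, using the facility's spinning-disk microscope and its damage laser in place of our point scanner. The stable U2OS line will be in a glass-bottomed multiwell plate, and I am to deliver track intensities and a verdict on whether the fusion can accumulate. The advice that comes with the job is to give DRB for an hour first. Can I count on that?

Yes. In this line, inhibiting transcription brings out an SNRPA1-GFP stripe where untreated cells give little or none. Inhibiting splicing does too. That is how the cells behave, so changing the microscope gives me no reason to drop the pretreatment. It will show me that the fusion can accumulate, though not that native SNRPA1 normally does.

I need wells with vehicle, 50 μM DRB and 100 nM spliceostatin A, plus matching wells of GFP alone, which is not recruited. The plate makes timing my main chore. If I dose everything together, the last wells will sit far too long, and extended DRB exposure lowers RAD51. Each well should get a full hour and little more.

I will hold the laser settings fixed, save a frame for starting brightness and image straight after damage. With background removed, my readout is R(t) = [track(t)/track(before)] / [nucleus(t)/nucleus(before)]. A rise above one must beat the noise in undamaged regions, and a stripe confined to drug wells goes down as inhibitor-dependent. I am keeping the DRB and staggering the additions to match my imaging order.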